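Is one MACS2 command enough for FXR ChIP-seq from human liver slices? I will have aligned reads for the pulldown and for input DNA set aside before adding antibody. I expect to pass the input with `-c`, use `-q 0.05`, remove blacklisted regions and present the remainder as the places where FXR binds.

You could end up presenting background as binding. At that cutoff, one human liver FXR dataset gives around eight times more peaks with input than without, so controls don't guarantee cleaner lists. Yours need not follow suit, but one run will tell you.

Repeat the command without `-c`, filter identically, and extract peaks found only with input. If they are scarce, or carry FXR's motif clearly more often than matched random regions, keep input. If they are largely flat and motif-poor, first try the no-control list minus peaks matching input pileups. Switch if established targets survive and peak shapes and motif content improve.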